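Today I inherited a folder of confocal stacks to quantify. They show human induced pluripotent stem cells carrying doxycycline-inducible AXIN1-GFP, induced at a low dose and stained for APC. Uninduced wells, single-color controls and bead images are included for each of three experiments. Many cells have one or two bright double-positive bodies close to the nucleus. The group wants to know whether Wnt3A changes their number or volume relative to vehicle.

Those bodies remind me of HEK293, where resident adenoviral E1B-55k can pull even endogenous AXIN1 and APC into an aggregate. Reports vary between labs, so with that line I would check by co-staining and knockdown. But these are stem cells with no E1B-55k. Weakly induced AXIN1 can sit near the nucleus in such cells, and position alone gives me no grounds for exclusion. I will run the standard analysis and keep the bodies in.

First I will blind the filenames, check bleed-through and align the channels from the beads. The uninduced wells will give me the GFP background. I will segment both channels in 3D with identical settings for vehicle and Wnt3A, then compare the overlap with that expected by chance.

For each cell I will record body count, volume, diffuse signal and total GFP, so that unequal induction is not mistaken for a treatment effect. I will compare treatments within each experiment. My summary will describe these as assemblies of induced AXIN1-GFP, noting that smaller complexes may go unresolved.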